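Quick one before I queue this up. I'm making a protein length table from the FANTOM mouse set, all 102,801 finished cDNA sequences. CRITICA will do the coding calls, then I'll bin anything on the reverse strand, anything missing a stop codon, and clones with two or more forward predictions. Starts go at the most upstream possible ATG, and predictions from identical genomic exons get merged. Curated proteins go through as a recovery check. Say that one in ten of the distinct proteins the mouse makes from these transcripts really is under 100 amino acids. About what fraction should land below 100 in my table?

You should get about 10%. The thing that could push it up is sequencing error, since a frameshift can make a long protein look short. To do that, though, it generally has to fall near one end of the coding region. At roughly one indel per 10,000 bases or fewer in finished sequence, only a few percent of clones would have one in the first 300 coding bases. Most of those would still have a long downstream coding stretch, so they would either be called long or get two predictions and be binned. What survives should add perhaps a percentage point. Queue it up and expect roughly one in ten.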